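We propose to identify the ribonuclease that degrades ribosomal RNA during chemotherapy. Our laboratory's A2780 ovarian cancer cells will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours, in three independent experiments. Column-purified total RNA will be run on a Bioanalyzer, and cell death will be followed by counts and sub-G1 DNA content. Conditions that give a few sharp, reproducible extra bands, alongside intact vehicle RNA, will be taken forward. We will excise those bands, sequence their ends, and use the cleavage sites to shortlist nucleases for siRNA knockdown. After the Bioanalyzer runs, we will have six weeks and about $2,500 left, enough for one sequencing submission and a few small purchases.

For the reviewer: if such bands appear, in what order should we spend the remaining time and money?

A Bioanalyzer reports the size of an RNA but not its origin, and the proposal would spend its only sequencing submission on the premise that the new bands are pieces of human rRNA. Careless handling is an unlikely source, because it tends to produce variable smears and should affect vehicle samples too. Reproducibility, however, would not distinguish cleavage products from intact RNAs that become prominent as cells die.

Mycoplasma is one such source, and no test of this laboratory stock is mentioned. Its 16S and 23S rRNAs would run as sharp bands below human 18S and 28S, just where fragments might be expected. Clean vehicle traces make heavy contamination unlikely, but a modest infection could emerge as doxorubicin depletes host RNA. Mitochondrial rRNAs could be enriched similarly, and disturbed ribosome synthesis could alter precursor bands. Counts and sub-G1 measurements would separate none of these. I think true cleavage is more likely, but the alternatives are much cheaper to exclude before sequencing than after.

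The library preparation could also mislead. Standard adapter ligation needs a 5′ phosphate and a 3′ hydroxyl, whereas RNase L and several other plausible enzymes leave a 5′ hydroxyl and a cyclic phosphate. A routine library could therefore miss the very cuts being sought. Even correctly mapped ends will give only a shortlist, since ribosome structure helps determine which sites are exposed.

I would spend the first ten days and roughly $500 establishing what the bands are. Test the culture for mycoplasma by PCR, and blot the existing treated and vehicle RNA with human-specific probes near the ends of 28S and 18S. If the culture is contaminated, repeat the best condition in clean cells before going further. Bands that hybridize and are smaller than their parent rRNA should then be excised from a preparative denaturing gel, repaired with T4 polynucleotide kinase, and submitted by week three for about $1,400. Keep the remainder for siRNAs against the best one or two candidates, expecting at most a pilot knockdown by week six.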